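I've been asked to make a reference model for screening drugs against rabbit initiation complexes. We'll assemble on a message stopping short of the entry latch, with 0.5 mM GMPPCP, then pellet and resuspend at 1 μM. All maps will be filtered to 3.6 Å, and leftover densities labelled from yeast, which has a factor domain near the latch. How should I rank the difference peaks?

Unequal resolution is the familiar source of false peaks, but the common filter deals with that.

What bothers me is that the baseline has a vacated pocket, exposed earlier to plenty of a small molecule resembling its usual occupant. Such a molecule may stay through dilution and acquire a biological label. If GMPPCP sits at the latch and I call it a domain, any drug that displaces it will rank highly for apparently moving the factor.

So the ranking has to wait until I've tested any compact latch density as leftover GMPPCP, despite the nominal 500-fold dilution. The precedent is thin, but checking is cheap. I'll size the density against a nucleotide in the same map. If it matches and stands alone, I'll fit GMPPCP first, then other additives, refining in one half-map and validating in the other. If the fit holds, I'll annotate it as consistent with GMPPCP, probably from assembly at 0.5 mM, and won't score its loss as factor movement.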